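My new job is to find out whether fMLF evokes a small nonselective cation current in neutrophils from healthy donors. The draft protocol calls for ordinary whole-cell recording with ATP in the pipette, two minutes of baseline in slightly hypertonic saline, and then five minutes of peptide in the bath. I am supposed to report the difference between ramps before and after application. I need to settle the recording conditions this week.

This draft could give me a "response" with no peptide at all. Once I break in, the neutrophil's swelling-activated anion current starts growing despite the hypertonic saline, reaching at least tens of picoamperes around +100 mV in five minutes. That overlaps my application exactly. Switching to gluconate wouldn't settle it, since gluconate permeates about a sixth as well as chloride.

Do I need to put anything into the cell? If I did, I'd use gluconate on both sides, 154 mM pipette ionic strength and 100 µM bath NPPB, after showing that the blocker spared my signal. That combination has hands-on experience behind it, though no controlled comparison.

But fMLF acts from outside, so I can use amphotericin perforated patch, where the anion current stays essentially absent. The catch is the NADPH oxidase, which often turns on spontaneously in that configuration and is also stimulated by fMLF. Its depolarising current needs its own control.

I'll rewrite the protocol for perforated patch in isotonic saline and include recordings with the oxidase inhibited.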